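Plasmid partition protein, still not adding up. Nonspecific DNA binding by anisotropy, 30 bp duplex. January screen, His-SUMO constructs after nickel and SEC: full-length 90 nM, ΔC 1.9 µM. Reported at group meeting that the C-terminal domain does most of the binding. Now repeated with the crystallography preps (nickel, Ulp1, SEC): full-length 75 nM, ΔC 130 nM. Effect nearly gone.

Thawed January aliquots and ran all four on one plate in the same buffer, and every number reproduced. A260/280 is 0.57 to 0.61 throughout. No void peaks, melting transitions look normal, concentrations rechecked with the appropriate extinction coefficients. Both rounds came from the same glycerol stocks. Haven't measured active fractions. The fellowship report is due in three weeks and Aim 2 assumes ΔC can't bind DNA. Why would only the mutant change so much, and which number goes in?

My best bet is the His-SUMO tag, which the January proteins kept and the crystallography preps lost. Report the untagged values, 75 and 130 nM, after one quick check.

The same tag on both proteins need not cancel out. SUMO is acidic and could mask a nearby DNA-binding surface or hinder dimerisation. Full-length protein could hide that handicap because its C-terminal domain supplies extra DNA contacts or holds the dimer together, whereas ΔC has nothing to compensate with. That would explain a 21-fold deletion effect with the tag and under twofold without it.

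Split each January protein, incubate with or without Ulp1 (about 1:100, an hour at room temperature), confirm cleavage on a gel and titrate them together. Include Ulp1 alone, and add free His-SUMO to untagged ΔC. If cleavage brings January ΔC towards 130 nM and the controls do nothing, you have your answer in an afternoon. The Ulp1 control also covers the less likely possibility that something carried over from the protease prep binds DNA.

If cleaved ΔC stays weak, the next suspect is a mostly inactive January prep, although it would need to be only about 7% as active despite normal melting and SEC. Measure active fractions by stoichiometric titration with DNA well above the Kd, using about 2 µM unlabelled duplex plus trace probe. A mostly inactive prep will need far more protein to reach the breakpoint. If that is ambiguous, make one fresh ΔC prep and cleave half. An EMSA on the untagged pair would give independent confirmation.

Also titrate the untagged pair against 20, 40 and 60 bp duplexes, matching buffer and GC content. Longer DNA leaves room for extra contacts, so it may reveal a contribution from the domain that 30 bp misses.

Start rewriting Aim 2 now, because untagged ΔC appears to bind nearly as well as full-length. You could ask what the domain contributes to dimerisation, partner binding or plasmid stability. If the aim needs a nonbinding protein, propose substitutions in conserved basic residues and validate them untagged. In the report, give replicate errors and say that the domain is largely dispensable for nonspecific binding to this 30 bp duplex. Tell your PI and group this week, before anyone builds on the January result.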